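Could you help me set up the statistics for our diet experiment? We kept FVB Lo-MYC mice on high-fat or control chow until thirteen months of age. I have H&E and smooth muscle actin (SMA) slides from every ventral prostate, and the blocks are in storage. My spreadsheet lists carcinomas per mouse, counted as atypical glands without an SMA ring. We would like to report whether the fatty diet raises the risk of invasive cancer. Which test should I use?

A test on that spreadsheet could report a change in pre-invasive disease as a change in cancer risk. Cribriform glands often lose their SMA while still in situ, so relabel your counts as suspected invasion and return to the blocks.

Stain sections adjacent to each candidate for p63 or keratin 5, with benign glands as positive controls. Fix the following rules, then score blind to diet. A cribriform gland with some basal cells and no stromal entry remains in situ. Small nests entering stroma through SMA gaps are apparent microinvasion, with basal status noted. Include these even when their nuclei look milder than those in intraepithelial lesions, as that is expected. Unequivocal carcinoma requires infiltration plus total absence of basal cells, confirmed on another level.

No established error rate exists for correcting your old counts, but scoring a pilot subset both ways will show how inflated they are.

Finally, compare the proportion of mice with unequivocal carcinoma using Fisher's exact test. Analyze apparent microinvasion separately, bearing in mind that it may be nearly universal at this age.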